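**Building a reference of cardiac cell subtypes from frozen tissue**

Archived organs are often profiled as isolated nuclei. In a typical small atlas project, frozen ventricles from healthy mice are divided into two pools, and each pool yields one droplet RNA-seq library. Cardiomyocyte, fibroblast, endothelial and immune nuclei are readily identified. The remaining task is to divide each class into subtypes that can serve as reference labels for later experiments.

Compare the two libraries within each cell class before dividing any class further. List the genes that are more than twofold higher in the same library in every class. Cardiomyocytes and immune cells have little in common, so a few unrelated genes rising in both, and everywhere else, probably reflect the preparation. Genes forming a coherent program may reflect the animals and should be kept.

This screen is needed because removing mitochondrial, ribosomal, sex and dissociation genes addresses only familiar categories. In mouse droplet data, the outwardly ordinary Cmss1 and Cdk8 can show just this library-wide rise. An atlas built on them may record one subtype twice and pass the error to later experiments.

Combine the screen's suspects with Cmss1, Cdk8, Gm42418, Malat1 and the familiar categories. Strike them from the variable features ahead of scaling and PCA, without deleting counts.

Evidence for the named genes is observational, and a given nuclear preparation may be unaffected. Subcluster with both feature sets, inspect the loadings and each library's contribution, and name only subtypes whose markers remain coherent after exclusion.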